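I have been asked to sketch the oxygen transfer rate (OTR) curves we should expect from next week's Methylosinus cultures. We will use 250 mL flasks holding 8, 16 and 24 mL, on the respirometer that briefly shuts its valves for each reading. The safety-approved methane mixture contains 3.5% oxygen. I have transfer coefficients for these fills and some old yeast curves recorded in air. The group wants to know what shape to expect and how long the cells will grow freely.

I should draw an exponential rise that rounds into its plateau over several hours, and put the end of free growth at the start of that bend. Copying the yeast's sharp corner would put it hours late.

My reasoning starts from OTR = kLa × (C* − C), with kLa the transfer coefficient and C the dissolved oxygen. The saturation value C* follows the headspace, which holds only a sixth as much oxygen as in air. Each closure therefore takes a larger share, and the level also sinks across cycles as respiration increases. Supply weakens just as demand grows.

I'll calculate kLa × C* for the feed and let each curve creep towards a level slightly below it. The 24 mL flask should bend first and finish lowest. Once I have data, I'll fit growth only where ln(OTR) is straight against time.

I won't promise exact hours, since the evidence is narrow and the cells' oxygen affinity may also round the curve. The raw oxygen trace will show how much our headspace really falls.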